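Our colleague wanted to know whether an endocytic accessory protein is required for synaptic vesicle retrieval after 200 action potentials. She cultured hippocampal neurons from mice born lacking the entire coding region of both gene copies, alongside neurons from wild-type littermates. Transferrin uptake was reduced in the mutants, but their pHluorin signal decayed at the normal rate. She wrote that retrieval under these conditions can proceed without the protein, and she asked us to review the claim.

The usual approach takes impaired transferrin uptake as proof of sufficient depletion, which can mislead when leftover protein sustains retrieval. A quarter of normal clathrin can support nearly normal retrieval, although an eighth cannot. Labs report mixed results on this, so check any partial knockdown by plotting both readouts against measured residual protein.

Her neurons, however, have never had the coding sequence. There is no leftover protein, and a depletion series would add nothing. Her ordinary comparison with littermates is appropriate, and the conclusion stands for the stimulus she tested.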